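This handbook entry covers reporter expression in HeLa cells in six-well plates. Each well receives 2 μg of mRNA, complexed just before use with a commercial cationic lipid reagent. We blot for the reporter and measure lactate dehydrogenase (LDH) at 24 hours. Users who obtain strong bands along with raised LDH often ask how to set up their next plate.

The carrier here is a lipid, with no amphipathic peptide present. With peptides such as WRAP5 at damaging doses, keeping assembled particles at 4 °C for a month or more can lessen injury, possibly by reducing free peptide. That behavior should not be extended to lipids, so optimize as usual.

1. Prepare complexes fresh and follow the manufacturer's incubation time, because prolonged standing can reduce their activity.
2. Test lower mRNA doses and reagent volumes, since too much of either can stress cells.
3. Seed wells evenly at the recommended density, because sparse cultures receive more reagent per cell.
4. Include untreated, reagent-only and fully lysed wells. These establish background, carrier injury and maximal release.
5. Calculate percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated), so that background is not counted as damage.
6. Compare expression on a single blot, since separately normalized blots cannot show equal potency. Keep the gentlest condition that yields enough reporter, and continue making it on the day of use.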